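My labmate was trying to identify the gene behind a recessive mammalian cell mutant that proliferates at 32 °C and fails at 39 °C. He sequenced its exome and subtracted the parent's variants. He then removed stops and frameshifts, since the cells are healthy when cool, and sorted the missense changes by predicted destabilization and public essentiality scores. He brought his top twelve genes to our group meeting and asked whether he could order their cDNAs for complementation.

He should rebuild the list before ordering. It assumes that heat breaks a protein the cell always needs, but heat can also create a need for a protein the cell otherwise does without. A complete null is then healthy when cool. His filter deletes such truncations, and essentiality scores, usually obtained at 37 °C, push down missense alleles of the same genes. Mouse cells lacking DIAPH3, for example, can manage cytokinesis at 37 °C yet fail at 39 °C.

The most important repair is to restore the discarded variants and stop counting dispensability against a gene. He should retain every homozygous or hemizygous nonsense, frameshift, canonical splice, missense and in-frame indel variant absent from the parent, wherever it lies in the gene.

The cells can then shorten the list. He should hold them at each temperature for about a day, stain DNA, tubulin and actin, and identify the stage that fails. Genes involved in that process or neighboring ones move up, although annotation deserves less weight if the arrest is nonspecific. Genes hit in independent mutants also move up. Having paralogs does not excuse a gene, and normal abundance, localization or assay activity does not clear a missense variant.

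His first constructs should be good phenotype matches under either mechanism. He should split the remaining places between conserved missense changes in essential genes and truncating or damaging changes in any gene.

For a hit, wild-type cDNA should restore growth and morphology while mutant cDNA fails. He should blot for the protein at 32 °C, then make parental knockouts, recover them at 32 °C, and compare them at 32, 37 and 39 °C. A heat-sensitive knockout rescued by re-expression shows that the requirement itself depends on temperature.

The evidence is too narrow to say how common such nulls are, and thresholds may vary by cell type, so his best heat-labile candidates should stay.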